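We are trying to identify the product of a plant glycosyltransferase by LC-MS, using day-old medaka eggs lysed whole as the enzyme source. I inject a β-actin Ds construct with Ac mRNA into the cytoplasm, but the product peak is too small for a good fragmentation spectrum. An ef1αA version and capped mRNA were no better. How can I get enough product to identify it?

Most people would add more DNA, but going from 10 to 20 ng/µL kills more eggs without improving expression. Change promoter and site together instead. Your three constructs match in cytoplasm, whereas only ef1αA climbs appreciably in yolk, and your lysate includes that compartment. Give one-cell eggs 2–4 nL in the yolk, containing 10 ng/µL ef1αA Ds plasmid and 100 ng/µL Ac mRNA, and lyse at one day. Anticipate somewhat fewer survivors but around 3.5-fold more activity. This is not established for every enzyme, so compare product peaks from both sites.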